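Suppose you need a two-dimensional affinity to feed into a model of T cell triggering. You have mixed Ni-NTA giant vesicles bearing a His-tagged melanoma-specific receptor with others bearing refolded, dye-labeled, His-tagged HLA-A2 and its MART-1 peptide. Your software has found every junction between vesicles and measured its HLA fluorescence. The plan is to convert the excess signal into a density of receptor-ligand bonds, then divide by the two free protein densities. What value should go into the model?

You cannot choose one yet. Class I MHC prepared this way can accumulate between vesicles without any receptor, so counting all excess fluorescence as receptor bonds can inflate your affinity.

First image HLA vesicles alone at identical loading. Divide junction intensity by the sum of both free-membrane intensities, all background-subtracted. A value above 1, with a lipid dye near 1, reveals self-binding. Then repeat the mixture with distinguishable populations and fit only HLA–receptor junctions, measuring free densities away from every patch. Otherwise your model may treat HLA holding HLA as antigen recognition.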